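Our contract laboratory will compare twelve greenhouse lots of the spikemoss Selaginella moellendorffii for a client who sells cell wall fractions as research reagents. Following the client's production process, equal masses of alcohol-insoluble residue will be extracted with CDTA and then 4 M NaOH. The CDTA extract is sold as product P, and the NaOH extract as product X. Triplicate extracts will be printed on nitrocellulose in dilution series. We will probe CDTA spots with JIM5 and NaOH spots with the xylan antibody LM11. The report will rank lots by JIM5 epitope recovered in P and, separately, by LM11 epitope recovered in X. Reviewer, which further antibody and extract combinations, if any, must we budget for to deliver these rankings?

It helps to begin with what each extractant does besides releasing its intended polymer. CDTA removes calcium and frees pectin, but other polysaccharides can come along, and in a spikemoss we should not assume that they divide as they do in flowering plants. Some xylan may enter P, and some pectin will probably wait for the alkali. That would matter if we were reporting total wall content or product purity. Here, each ranking concerns one epitope in one product, so material that goes elsewhere is correctly left uncounted.

Next, strong NaOH removes esters as well as dissolving hemicellulose. JIM5 recognizes partly methyl-esterified homogalacturonan, so alkali would alter its target, but P is collected before that step. Xylan loses its acetyl groups, which generally leaves LM11 binding intact or improves it. The client's product undergoes the same treatment, so the antibody sees what is actually sold.

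Now consider the membrane. Nitrocellulose retains some polysaccharides better than others, and salt or alkali carried in the sample can affect spotting. However, lots are compared within the same extractant, so solvent effects are shared. The dilution series shows where spots saturate, and the triplicates show whether neighboring lots can really be told apart. We never compare a JIM5 signal with an LM11 signal, so their different affinities do not matter either.

Finally, alcohol-insoluble residue carries starch and protein along with wall. A starchy lot may yield less epitope from the same mass, but that is a true difference in recovery from the client's starting material. Likewise, LM11 binds both xylan and arabinoxylan, which is harmless because the report names the epitope.

You need not budget for any further antibody and extract combinations. Probe the CDTA extracts with JIM5 and the NaOH extracts with LM11, as planned. I am confident that these support the two rankings requested.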